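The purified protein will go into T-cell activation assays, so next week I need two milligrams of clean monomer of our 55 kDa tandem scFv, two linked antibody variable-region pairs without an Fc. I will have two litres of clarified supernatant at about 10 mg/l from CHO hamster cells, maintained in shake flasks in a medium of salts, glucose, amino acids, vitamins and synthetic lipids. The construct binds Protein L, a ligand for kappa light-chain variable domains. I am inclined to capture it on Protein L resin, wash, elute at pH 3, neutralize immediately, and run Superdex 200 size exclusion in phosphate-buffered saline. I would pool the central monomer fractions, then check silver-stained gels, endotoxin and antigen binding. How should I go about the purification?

The T cells will respond to whatever is in the final tube, so what could accompany the monomer and still look clean on a silver-stained gel? Aggregates concern me first. Tandem scFvs can swap domains to form dimers, acid can encourage association, and a denaturing gel would hide noncovalent species. If one arm binds CD3, multimers could activate cells without a target. But immediate neutralization limits acid exposure, and Superdex 200 separates a 55 kDa monomer from a 110 kDa dimer well enough for central fractions to exclude most of it. The binding assay then checks that the protein survived elution.

Could something else bind Protein L and travel with the product? That would require kappa-containing antibodies or fragments in the supernatant. The medium consists of salts, glucose, amino acids, vitamins and synthetic lipids, so it contributes no immunoglobulin, and CHO cells do not secrete antibodies of their own. The construct should be the only specific binder. Ordinary host proteins face both washing and size exclusion, with the gel showing appreciable carryover.

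What about material introduced during purification? Leached Protein L has several binding domains and could cross-link the construct. However, leakage is normally slight, and with product in great excess, the ligand should mostly form larger complexes that elute ahead of the monomer. Endotoxin could stimulate accessory cells and distort activation, but a mammalian culture starts with little, and the final pool is already being tested.

Is there enough protein to afford a narrow pool? Two litres at 10 mg/l gives about 20 mg, so the target requires ten percent recovery. Even assuming only 60 percent at capture, half retained as central monomer, and 80 percent through handling, I would have 4.8 mg.

I am confident that the proposed purification suits this material. Go ahead with Protein L capture, pH 3 elution, immediate neutralization and Superdex 200 in phosphate-buffered saline, followed by the planned checks.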